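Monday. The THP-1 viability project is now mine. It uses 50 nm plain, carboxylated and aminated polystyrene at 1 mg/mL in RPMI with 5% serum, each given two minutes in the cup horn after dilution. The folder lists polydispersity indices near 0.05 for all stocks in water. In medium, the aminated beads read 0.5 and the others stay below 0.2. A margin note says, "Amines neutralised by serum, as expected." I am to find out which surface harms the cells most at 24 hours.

Every reading in medium was taken after the cup horn. Nobody has seen these aminated beads in serum without it, and the stocks had little to break up anyway. Sonication can create aminated aggregates at settings the other surfaces tolerate. The margin note doesn't rule that out, since nearly neutral beads can remain mostly separate at first.

Tomorrow I'll make fresh dilutions of all three and compare a vortexed portion with a sonicated portion immediately, including a medium blank. Should vortexing reliably give a main peak near bead size with an index around 0.2 or below, I'll dose that way. Should neither portion pass, I'll turn to the medium, bead concentration and stock. I need this check because the evidence may not extend to our supplier.

I'll also book electron microscopy, as scattering overstates a few clusters. Even vortexed aminated beads may aggregate over a day, so they get prepared at dosing time and resized after 24 hours at 37°C. Otherwise my viability ranking could partly reflect differences in delivered dose.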